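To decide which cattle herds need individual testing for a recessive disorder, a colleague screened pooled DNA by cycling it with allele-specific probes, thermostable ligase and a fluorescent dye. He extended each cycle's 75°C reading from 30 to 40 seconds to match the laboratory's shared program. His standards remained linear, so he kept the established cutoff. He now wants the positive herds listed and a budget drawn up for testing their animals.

Ordinarily, linear standards would justify proceeding, but they cannot reveal increased background. Ligase appears to join probes falsely during the read, even above their melting temperatures. Ten added seconds can roughly triple detection limits, so carrier-free herds may pass his old cutoff.

Before budgeting, rerun with the shortest reliable read and one lower-melting probe per strand (65–67°C against 69–70°C). Because the effect's size is uncertain, remeasure background on about 25 non-carrier samples. List herds crossing threshold more than three standard deviations before that mean.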